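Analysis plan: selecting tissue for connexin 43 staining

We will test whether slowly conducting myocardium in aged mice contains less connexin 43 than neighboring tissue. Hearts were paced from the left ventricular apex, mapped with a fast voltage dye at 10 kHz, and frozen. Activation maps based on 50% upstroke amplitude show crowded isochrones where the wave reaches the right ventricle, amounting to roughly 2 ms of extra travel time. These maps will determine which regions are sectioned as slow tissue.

Before choosing regions, we will inspect minimally filtered upstrokes for a fast rise followed by a slower climb. This shape, probably caused by septal fluorescence crossing the thin right wall, delays 50% times by about 2 ms and could explain all the crowding. We will remap every site by its peak Savitzky–Golay derivative, which roughly halves the bias, and report both maps. Because these magnitudes are provisional and some bias remains, two-phase regions lagging by 1–2 ms will count as slow only with confirmation from unipolar electrograms in additional hearts.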